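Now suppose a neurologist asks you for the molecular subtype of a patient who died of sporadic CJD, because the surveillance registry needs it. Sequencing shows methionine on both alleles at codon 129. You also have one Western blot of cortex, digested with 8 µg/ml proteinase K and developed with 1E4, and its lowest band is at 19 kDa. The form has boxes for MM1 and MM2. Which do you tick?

A band comes from two things, what the enzyme spares and what the antibody sees best. After a digest this gentle, 1E4 can display 19 kDa even in type 1 brain. Notice the direction. You expect too little enzyme to leave a bigger fragment, yet this one looks about 2 kDa smaller. Abnormal PrP that is mostly protease-sensitive can look the same.

So you tick neither box. Subtype is genotype plus type, and you have only the genotype. Write "MM, type undetermined," with the band size and conditions. Even "probable MM2" could misfile an MM1 patient.

Then return to the homogenate. Run 0, 5, 10, 25, 50 and 100 µg/ml, for an hour at 37 °C, with both 1E4 and 3F4. Read above 25, usually from 50 up, where known type 1 and type 2 brains read correctly and non-CJD brain is blank. If 21 kDa takes over, tick MM1. If 19 kDa holds with both antibodies, tick MM2. If both hold, suspect a mixture, and if neither does, investigate protease-sensitive disease.

The evidence for this shift is slim, so watch for it in your own type 1 control.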